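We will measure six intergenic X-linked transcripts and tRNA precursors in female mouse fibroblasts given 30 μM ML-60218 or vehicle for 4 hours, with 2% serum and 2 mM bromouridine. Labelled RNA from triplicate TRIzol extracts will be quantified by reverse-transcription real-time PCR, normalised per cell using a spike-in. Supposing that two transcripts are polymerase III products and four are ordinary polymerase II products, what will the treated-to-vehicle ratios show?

I am looking at RNA made during the four hours, so older, unlabelled transcripts should do little to hide a change in synthesis. ML-60218 inhibits polymerase III only partly at 30 μM, and the low serum should help keep it available. I therefore expect a reduction with some signal remaining.

Could it lower polymerase II output too? Normalising per cell would expose any general shutdown, and to blur the groups that shutdown would need to approach the direct effect, perhaps twofold. That seems unlikely with a polymerase III-selective compound over four hours. Existing tRNA and 5S RNA last far longer, so translation should carry on, leaving little route to a large secondary effect. Low serum and bromouridine are shared by both arms. The tRNA precursors cannot establish selectivity by themselves, but four steady transcripts alongside them would.

I expect the two polymerase III transcripts to fall together with the tRNA precursors, to ratios of roughly 0.2 to 0.6, though not necessarily by identical amounts. The four polymerase II transcripts should stay near 1, giving two distinguishable groups.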